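Anyone running Western blots would assume that a band recognised by several suppliers' antibodies is the right protein. Yet the antibodies can all light up the same impostor, probably because they were raised against overlapping regions. Removing the real protein shows which band belongs to it.

Mouse geneticists are similarly reassured when DNA blots and sequencing both indicate a clean gene replacement. Both can miss a normal copy retained beside the mutant one, because the other chromosome supplies normal sequence anyway. In each field, one blind spot runs through all the confirmations.

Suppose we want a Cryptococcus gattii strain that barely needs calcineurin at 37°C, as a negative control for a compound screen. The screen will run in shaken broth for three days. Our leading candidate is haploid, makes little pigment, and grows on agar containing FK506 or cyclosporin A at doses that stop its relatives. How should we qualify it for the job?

The candidate's credentials come from two tests with a common prerequisite, and if that fails, they will agree regardless of the truth. The drugs bind different partner proteins, but both must accumulate inside the cell and find enough partner. Like overlapping antibodies, they can fail together, and the surviving growth conceals the failure as the second chromosome conceals the extra copy. We could adopt a control that needs calcineurin, then discard good compounds for inhibiting it.

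Both drugs can understate dependence in a tolerant strain, probably through incomplete inhibition, so expect deletion to hurt more. Make two independent deletions of the catalytic subunit. Spot fivefold dilutions beside the parent, without drugs, at 24°C and 37°C for 48 hours. Even if the mutants grow somewhat, follow triplicate shaken cultures at both temperatures for up to 96 hours, because an advantage on agar can vanish in liquid. Accept the candidate only if its mutants also grow well there.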